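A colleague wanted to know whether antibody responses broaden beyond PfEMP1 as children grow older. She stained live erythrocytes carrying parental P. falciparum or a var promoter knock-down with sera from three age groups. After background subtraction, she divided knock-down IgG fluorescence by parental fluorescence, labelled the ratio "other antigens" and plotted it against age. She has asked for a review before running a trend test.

The trend test should wait, because perhaps half of that numerator reflects PfEMP1 remaining on the knock-down. Changing PfEMP1 responses could therefore masquerade as broadening. She should restain using a matched SBP1 knockout, or knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. This dose cleaves sensitive PfEMP1 but reportedly spares RIFINs, unlike 1 mg/mL. She can then divide the new signal by mock parental binding and test that against age. Supporting evidence is sparse, so she should verify RIFIN survival by blotting.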